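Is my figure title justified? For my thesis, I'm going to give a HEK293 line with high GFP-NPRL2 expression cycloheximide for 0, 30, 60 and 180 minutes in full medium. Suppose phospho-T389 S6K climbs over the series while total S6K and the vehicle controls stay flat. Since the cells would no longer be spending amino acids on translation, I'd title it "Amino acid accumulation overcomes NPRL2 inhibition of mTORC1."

That title assumes NPRL2 is still there to be overcome. Your fusion can be noticeably depleted by the 30-minute sample and gone within a few hours. It is continually degraded, at least partly by the proteasome, and cycloheximide prevents the cells from making more. Probing your lysates for GFP will show how much remains.

Even a fading band wouldn't prove that NPRL2 loss activates mTORC1. That link hasn't been established, and every other short-lived protein is going unreplaced too. Amino acids may contribute, but this time course cannot single them out.

To test them, I'd begin with a drug-free panel. Take amino acids away for 50 minutes, put them back for 10, and harvest alongside wells that stayed starved. Treat those times as starting values. Compare phospho-T389 after normalizing each lane to total S6K, and describe any increase as recovery from starvation, since the comparison says nothing about exceeding the fed state.

If the cycloheximide series is all you have at submission, title it "S6K phosphorylation increases during translation inhibition."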